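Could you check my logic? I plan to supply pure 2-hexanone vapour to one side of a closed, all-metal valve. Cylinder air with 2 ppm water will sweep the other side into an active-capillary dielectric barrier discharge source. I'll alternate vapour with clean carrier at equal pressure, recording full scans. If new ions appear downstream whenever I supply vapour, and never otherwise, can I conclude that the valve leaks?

Yes, though it is sensible to ask whether so energetic a detector reports what entered it. Reactive steps can turn one substance into several, and that misleads whenever the conclusion rests on the products' identities.

It may well happen here. In very dry air, an ion at m/z 29, probably N₂H⁺, protonates small ketones violently enough to give collision-like spectra with no collision energy. You may see 45 and 55 with hardly any intact ion at 101.

But your question is only whether something crosses the valve, and you supply just one compound. A fragment of 2-hexanone can appear downstream only if 2-hexanone got there. Keep your carrier and settings, compare the alternating scans, and report a reproducible rise as a leak.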